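On a quick reading, I'd have said that wheat leaves are wetter underneath, since some infrared water indices are higher there. But a leaf has only one bulk water content. Structure or dry matter probably affects the same wavelengths, and the gap between faces can exceed the effect of irrigation.

Next I read about learning tasks that count picking the poorer option as exploration. Once rewards reverse, someone merely clinging to an earlier preference earns the same points. Both indices, then, have an unadvertised input, and whatever has more of it wins.

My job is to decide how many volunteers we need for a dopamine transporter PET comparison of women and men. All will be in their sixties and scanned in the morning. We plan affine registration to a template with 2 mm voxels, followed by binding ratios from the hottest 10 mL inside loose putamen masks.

My equivalent of leaf structure or habit is head size. Striatal volume goes roughly as intracranial volume^0.4, so registration should leave the women with larger striata on average. In SPECT, a fixed sample then takes only the brightest part and reads high. I suspect PET does likewise, and more volunteers would only make a false female advantage more convincing.

I can keep to one face of a leaf, but can't give everyone one head size. So I'll compute each native-to-template affine determinant, DET, and try round(1250 × DET^0.6) voxels. PET is sharper, so I'll first regress existing normal ratios on DET under both rules. A positive slope should weaken with scaling. If it does, I'll base the sample size on the spread of the scaled ratios.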